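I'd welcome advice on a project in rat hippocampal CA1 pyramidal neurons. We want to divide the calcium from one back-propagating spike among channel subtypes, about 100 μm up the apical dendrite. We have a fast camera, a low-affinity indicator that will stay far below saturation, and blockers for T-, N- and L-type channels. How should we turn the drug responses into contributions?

Most people would ask about dye saturation, but your indicator leaves ample headroom.

I'd think harder about using drugs to take apart a system whose components interact. A drug may shift a second process that influences the readout, and you see only the net change. In macrophages, fucoidan is meant to block receptor uptake of coated nanoparticles, yet it can increase uptake of bare ones. Nobody knows why, but such a boost could mask the blockade.

For you, the second process would be the spike. In proximal dendrites of mouse layer-5 neurons, ML218 plus NNC 55-0396 can make it smaller, probably exaggerating T-type influx. N-type block can make it wider, through lost BK potassium channel activation, so that calcium rises. Results differ among labs, and for CA1 this is only a suspicion, but either error could scramble your ranking.

To settle it, pair every blocker with voltage imaging at your calcium site, in separate cells if necessary. Record at 20 kHz, average about four trials, and compare height and width across eight to ten cells. Treat 1 − drug/control as a share only if block is selective and the spike is unchanged. If the spike gets smaller, withhold the share and try a chemically unrelated blocker. If it widens early or calcium rises, give 1 μM iberiotoxin to disable BK, then measure what the blocker removes from that new baseline.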